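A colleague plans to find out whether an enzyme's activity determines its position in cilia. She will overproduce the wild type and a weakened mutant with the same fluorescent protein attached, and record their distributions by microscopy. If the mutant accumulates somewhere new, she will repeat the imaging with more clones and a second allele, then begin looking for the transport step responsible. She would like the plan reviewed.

The plan needs a change of label before any work on transport. An overproduced mutant can localize differently under two tags even when its wild type looks the same under both. Her extra clones and second allele would retain the tag, so they could repeat a tag-dependent pattern perfectly.

She should fuse both mutant and wild type to an unrelated monomeric fluorescent protein, leaving promoter, linker, fusion position and strain as they are. After confirming that the new wild type is active, she should image the four constructs together at similar expression. She should then plot intensity from base to tip and ask, for each tag and each feature, whether mutant differs from wild type.

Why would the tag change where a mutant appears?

The cause is unsettled. In the known case, a weakened Tetrahymena kinase collects at tips with GFP but not with mCherry. GFP molecules may stick together and create the signal. Alternatively, the accumulation may be real and missed with mCherry because of lower expression, strain background or interference by that tag. The evidence is qualitative and covers one overproduced, N-terminally tagged mutant, which is why she must check her own.

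If her accumulation persists, one tag's quirk is unlikely and transport is worth pursuing, though overproduction may still play a part. If it disappears at similar expression, she should report tag dependence without choosing a winner. Antibody staining of the untagged mutant at that level is the first thing to try, with antigen-free cells to reveal the background that sometimes marks tips. Other differences, such as spreading along the shaft, can stand if both tags show them.

Unless she already has independent confirmation from the untagged mutant, she should make the swap first and investigate only the features that survive it.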